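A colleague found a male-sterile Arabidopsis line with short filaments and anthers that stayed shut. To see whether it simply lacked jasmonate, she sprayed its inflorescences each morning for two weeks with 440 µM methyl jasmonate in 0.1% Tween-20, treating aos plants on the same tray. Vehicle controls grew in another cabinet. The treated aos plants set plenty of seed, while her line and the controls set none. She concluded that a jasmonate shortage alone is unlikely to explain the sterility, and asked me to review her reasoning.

Her conclusion is sound. Failed floral rescue misleads when the spray contains an amino acid conjugate, because even active JA-Ile barely works that way, probably through poor access to anthers in closed buds. Free jasmonic acid is unreliable too. She used methyl jasmonate, which rescues reliably, and the same solution restored the neighboring aos plants. She therefore needs no extra delivery control.

She should record how many plants responded and the siliques on each, then proceed with mapping, considering defects in jasmonate activation, perception or signaling as well as unrelated stamen genes.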